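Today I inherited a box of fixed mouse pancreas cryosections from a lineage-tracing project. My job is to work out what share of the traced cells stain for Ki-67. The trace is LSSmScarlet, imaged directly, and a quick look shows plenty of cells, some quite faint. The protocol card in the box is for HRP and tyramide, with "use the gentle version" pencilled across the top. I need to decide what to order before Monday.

I need those cells still glowing at the end, so the usual peroxidase block has to go. "Gentle" presumably means 0.3% peroxide instead of 3%, yet that can still destroy all LSSmScarlet fluorescence in 15 minutes at room temperature. My faint cells would disappear first.

I'll order a far-red conjugated secondary for Ki-67, which lets me skip HRP and peroxide altogether. On Monday I'll take one slide through, photographing the same field beforehand and afterwards with the same exposure. The rest can follow once I know the faint cells are still there.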